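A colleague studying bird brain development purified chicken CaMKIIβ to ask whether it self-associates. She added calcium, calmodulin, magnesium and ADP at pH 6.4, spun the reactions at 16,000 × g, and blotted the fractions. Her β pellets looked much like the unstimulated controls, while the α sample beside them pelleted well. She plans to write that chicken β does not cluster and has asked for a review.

That conclusion could mistake uncollected clusters for absent ones. Clusters of β largely escape 16,000 × g, probably because they are smaller or less dense, so the α control cannot validate this negative.

She should pre-clear the stock at 100,000 × g for 45 min, repeat the induction, and spin equal volumes of induced and non-induced reactions at 100,000 × g for 30 min, with both spins at 4 °C. An increase in pellet/(pellet + supernatant) over the control indicates clustering. Chicken β may behave differently, so she should compare both forces directly.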